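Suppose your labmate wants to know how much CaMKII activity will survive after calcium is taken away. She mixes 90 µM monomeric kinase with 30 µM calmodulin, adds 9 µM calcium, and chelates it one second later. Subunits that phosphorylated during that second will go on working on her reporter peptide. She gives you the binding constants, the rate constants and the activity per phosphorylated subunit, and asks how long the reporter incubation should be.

A quick answer could make her incubation about a hundred times too short. You get that answer by calculating fully loaded calmodulin, CaM4, at equilibrium and letting only that form bind kinase.

Why so far off? The N-lobe grabs calcium and drops it quickly, the C-lobe fills slowly, and there are too few ions to go around. Both lobes are probably seldom full at once. Now, excluding partly loaded calmodulin does push your estimate down three- or fourfold, since calmodulin usually binds kinase first and finishes loading afterward. But the equilibrium assumption pushes it up far more.

Here is what you do. First, treat her calcium as a fixed budget, counting every bound ion. Second, write mass-action equations for zero, one or two ions on each lobe. That makes nine free states and nine on kinase.

Third, close each binding cycle. If kinase tightens calcium binding tenfold at some step, that calcium must tighten kinase binding tenfold. Fit dissociation curves to split the factor between on and off rates.

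Fourth, let calmodulin-bound subunits pair and phosphorylate, at about 1 per second with CaM4 and 10 to 20 times slower with one full lobe.

Fifth, sample the uncertain parameters and rank their partial rank correlations with the one-second yield. Watch pairing affinity and, at low calcium, kinase affinity for empty calmodulin.

Then plot free calcium and every state. If total CaM4 exceeds 2.25 µM, a quarter of her calcium, you have made a mistake.

Finally, multiply the phosphorylated kinase concentration, after any dilution, by its activity per subunit. Divide the product concentration she needs by that rate, and you have her incubation time.

These error sizes come from monomer models and have not been confirmed at the bench, so have her try several incubation times. For holoenzymes, pulses or clamped calcium, work the factors out again.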